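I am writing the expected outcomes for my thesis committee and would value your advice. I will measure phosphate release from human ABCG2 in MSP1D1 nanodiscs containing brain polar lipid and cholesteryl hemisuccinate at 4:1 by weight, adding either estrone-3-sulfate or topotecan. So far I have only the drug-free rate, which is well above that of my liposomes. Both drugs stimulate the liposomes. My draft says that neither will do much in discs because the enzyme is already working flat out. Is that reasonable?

Change the prediction to estrone-3-sulfate above baseline and topotecan below it. Your high basal rate is only the speed of the empty cycle, and a loaded cycle can be faster or slower.

Give the committee the relation v ≈ v_empty + f × (v_loaded − v_empty), where f is the fraction cycling with drug. Moving into discs raises v_empty enough to make the bracket negative for topotecan, while it stays positive for estrone-3-sulfate. The likely explanation is that the larger drug resists the cavity narrowing that accompanies closure of the nucleotide-binding domains.

To test this, assay no drug, each substrate at 50 µM, and a known inhibitor on one batch at 37 °C, with 2 mM ATP and 10 mM MgCl₂. Follow with concentration curves, a second reconstitution and matching liposome measurements, presenting both absolute and normalized rates. Base any claim about transport on an uptake assay.

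State that the prediction has a small evidence base, that slower closure is inferred, and that the sterol could matter as well as the scaffold.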